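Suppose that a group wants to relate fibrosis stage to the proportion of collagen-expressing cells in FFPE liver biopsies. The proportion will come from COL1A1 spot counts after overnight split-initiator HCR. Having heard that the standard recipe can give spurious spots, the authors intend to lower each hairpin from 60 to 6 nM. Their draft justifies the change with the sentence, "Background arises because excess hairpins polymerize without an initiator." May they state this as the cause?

They may offer it only as a candidate. Overnight amplification at 60 nM can yield nonspecific signal in FFPE tissue, but hairpins adhering to the section or stray probes could also be responsible. Even spots on a probe-free slide would not distinguish polymerization from adhesion. The authors should compare both concentrations on adjacent collagen-positive sections, with and without probes, under identical quenching and imaging. They should delete the causal sentence, report that comparison, and use 6 nM for the staging analysis if genuine spots persist with low background.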